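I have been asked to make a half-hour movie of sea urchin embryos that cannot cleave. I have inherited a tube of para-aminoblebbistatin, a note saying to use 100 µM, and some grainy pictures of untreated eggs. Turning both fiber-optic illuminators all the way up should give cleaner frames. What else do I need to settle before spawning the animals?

I need to rethink those lamps, or I may film recovery. The drug is called photostable, yet 5–7 minutes at that brightness can set arrested embryos furrowing, sometimes to completion, while they are still bathed in it.

I'll keep the culture in a dark incubator and build the sequence from quick, dim brightfield shots of fresh samples, discarding each afterward. If we must follow one embryo, I'll first test my dimmest usable setting against unlit siblings at the same temperature, since I have no established light threshold to rely on.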